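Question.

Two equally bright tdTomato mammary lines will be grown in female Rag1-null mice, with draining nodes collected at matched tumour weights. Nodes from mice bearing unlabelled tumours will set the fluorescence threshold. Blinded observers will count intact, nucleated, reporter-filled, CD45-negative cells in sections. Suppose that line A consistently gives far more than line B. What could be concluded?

Model answer. Autofluorescence is the obvious worry, but the unlabelled controls account for it.

A subtler issue is that identity rests on a transferable protein, which exaggerates spread if bystanders store it and meet the counting rule. In immunocompetent mice, CD45-negative follicular dendritic cells do just that, apparently holding tdTomato as immune complexes. Their networks must then be identified with CD21/35 and IgD and excluded.

Rag1-null mice, however, have no mature B cells, and so lack both antibodies and mature follicular dendritic networks. Macrophages still ingest tumour material, but fail the counting rule.

The counts can therefore be read as usual, without follicular staining. At equal primary size, line A establishes more tumour cells in the draining nodes of these hosts.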